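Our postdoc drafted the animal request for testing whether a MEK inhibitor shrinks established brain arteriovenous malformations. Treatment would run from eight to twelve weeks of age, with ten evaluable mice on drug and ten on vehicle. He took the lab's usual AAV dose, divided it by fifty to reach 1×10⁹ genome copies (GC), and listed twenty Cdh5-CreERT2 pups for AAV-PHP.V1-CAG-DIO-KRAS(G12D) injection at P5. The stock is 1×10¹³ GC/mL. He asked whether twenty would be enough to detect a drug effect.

The induction dose has to be fixed before the animal number means anything. Dividing a delivery dose by fifty still leaves enough vector for nearly 60 malformations per brain. Some mice would die before treatment, and the drug would be judged in a selected set of heavily affected survivors. I recommend these revisions.

First, he should derive the dose from the intended burden. The average count is approximately the dose divided by 1.6×10⁷ GC, so 3×10⁷ GC should give about two lesions and allow adulthood.

Second, he should run this lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC and assess counts, spacing and twelve-week survival. The relationship is poorly tested, and facilities measure titre differently. Dozens of lesions or losses near weaning call for at least a tenfold reduction. A different age, capsid, promoter or background would need fresh calibration.

Third, he should prepare 3×10⁹ GC/mL in PBS containing 0.001% Pluronic F-68, by diluting 1:100, then 1:10, then three parts to seven of diluent. Each anaesthetised P5 pup gets 10 µL retro-orbitally and, in the same sitting, 100 µg tamoxifen in corn oil under the skin. Additional Cre-positive controls get tamoxifen with empty vector.

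Fourth, he should divide the twenty evaluable mice by the fractions expected to survive and to carry a lesion. A Poisson mean of 1.9 leaves about 85% with at least one. Assuming 80% survival, 20/(0.80 × 0.85) rounds up to 30 Cre-positive pups, before any margin. Pilot values should replace these assumptions and inform whether ten per arm gives adequate power.

Finally, he should survey whole brains before allocation and at the end, because lesions are scattered and may measure only 300–500 µm. Latex infusion and clearing should confirm feeding and draining vessels in a subset, and necropsy should include the spinal cord and spleen. Any benefit will apply to a KRAS overexpression model, which may differ from human disease.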